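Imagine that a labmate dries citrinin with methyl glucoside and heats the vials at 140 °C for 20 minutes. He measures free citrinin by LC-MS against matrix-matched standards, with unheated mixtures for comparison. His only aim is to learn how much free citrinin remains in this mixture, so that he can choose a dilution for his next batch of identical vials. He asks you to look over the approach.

His approach is sound. Methyl glucoside misleads when it is used to represent starch in a citrinin binding experiment, since it increases toxin loss while giving traces of identifiable conjugates at most. That question calls for real starch and an amylase digest. Here, however, the quantity wanted is free citrinin in the methyl glucoside mixture itself, and his calibrated assay measures exactly that. Nothing depends on where the rest went. He should divide the heated result by the unheated one, record the fraction remaining, and choose his dilution accordingly.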